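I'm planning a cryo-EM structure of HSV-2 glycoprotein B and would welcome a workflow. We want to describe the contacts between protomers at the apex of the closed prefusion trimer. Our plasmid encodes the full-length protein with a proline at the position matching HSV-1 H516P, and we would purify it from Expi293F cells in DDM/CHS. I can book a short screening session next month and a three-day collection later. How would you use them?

Use the short session to learn which conformation your present construct adopts, before you reclone anything. In full-length, detergent-solubilized HSV-1 gB, H516P and N511P each trap an open, primed trimer, although wild type is mostly closed. Whether HSV-2 gB responds the same way isn't established. Simply refining everything that looks prefusion could leave you describing an apex whose contacts have come apart.

1. Purify the protein as planned, keeping it cold, and freeze grids from the trimer peak. Save spare grids for the long session.

2. Collect enough screening data to resolve helices in three dimensions. Two-dimensional averages will reveal postfusion rods, but don't rely on them to separate open from closed.

3. Set aside junk and postfusion particles, then subclassify the prefusion-like particles in 3D.

4. Compare every class with both the closed and open wild-type HSV-1 models. Closed trimers have straight, tightly bundled central helices beneath a sealed apex. Open ones have a cracked apex and a kink near the equivalent of HSV-1 residue 511, which you can locate by alignment.

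5. Add up the particles belonging to each state.

If most are closed, keep your construct and spend the three days on the spare grids.

If most are open, restore the native residue and screen wild type in the same way. Wild type is the first alternative to try because you want native contacts. The proline-free S392C/A527C disulfide makes HSV-1 gB uniformly closed, but it distorts the loop carrying residue 392, and an HSV-2 counterpart would need its own screen. Should wild type also look mostly open, examine your extraction and processing before using the long booking. If it is mostly closed, give it the three days and build from its closed class.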